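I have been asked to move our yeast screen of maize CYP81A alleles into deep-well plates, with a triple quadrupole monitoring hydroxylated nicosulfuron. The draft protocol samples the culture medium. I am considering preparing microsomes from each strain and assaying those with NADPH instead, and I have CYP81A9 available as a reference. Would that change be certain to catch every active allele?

A blank depends on the assay format as well as the enzyme. Sampling only medium, I could lose alleles whose microsomes hydroxylate nicosulfuron. But no, the change is not certain to catch them all. Microsomes reveal the missed activity of CYP81A9 and CYP81A16, yet a weak allele could still go undetected. I will switch to microsomes with 1 mM NADPH and require clear nicosulfuron product from CYP81A9, with none in empty-vector or no-NADPH wells. If those controls pass, I will report blank alleles as below the detection limit.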